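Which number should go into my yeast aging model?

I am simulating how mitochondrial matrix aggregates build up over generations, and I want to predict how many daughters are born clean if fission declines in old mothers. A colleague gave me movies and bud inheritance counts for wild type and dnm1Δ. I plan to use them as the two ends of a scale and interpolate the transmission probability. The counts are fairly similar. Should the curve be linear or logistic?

Best answer: Replace your low-fission endpoint before choosing a curve. A dnm1Δ cell keeps fusing its mitochondria until they form nets, and those nets concentrate aggregates. Its transmission probability therefore combines the loss of fission with a shape change that favors retention. Either curve could predict that declining fission is harmless simply because those effects offset each other. A mitochondrial volume term cannot separate them, as it assumes evenly distributed cargo.

Ask your colleague for the following.

1. Make dnm1Δ fzo1Δ, which has no fission yet keeps tubules, to supply the endpoint. Also make dnm1Δ mgm1Δ, thought to have an interrupted matrix, to gauge the remaining clustering through that compartment. DNM1 must go first to avoid fragmentation and mitochondrial DNA loss, and the reporter preferably goes in last.
2. Verify tubular shape and absent fission with mitochondrial images about ten seconds apart.
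3. Induce aggregates for about 90 minutes in all four strains and track cells for another 90 or longer. Record counts, mean distance to the aggregates' centroid, and net or tubule occupancy.
4. Determine the share of buds with any aggregate in about 150–300 cells per strain. Break this down by starting count, which your simulation needs anyway.
5. Calculate the diffusive encounter time, x²/(2D), from spacing x and diffusion coefficient D relative to the mitochondrion. If clustering is much faster, do not model it as diffusion alone.

Then refit, treating dnm1Δ as a separate case for cells with nets. Expect fewer clean daughters from dnm1Δ fzo1Δ than from wild type, and the fewest from dnm1Δ mgm1Δ, though altered cristae complicate the latter.

Label the new endpoint as loss of both fission and fusion. Two endpoints cannot determine a curve's shape, so try both. Support for this behavior comes from a single model protein and strain background, so use your colleague's measured values.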